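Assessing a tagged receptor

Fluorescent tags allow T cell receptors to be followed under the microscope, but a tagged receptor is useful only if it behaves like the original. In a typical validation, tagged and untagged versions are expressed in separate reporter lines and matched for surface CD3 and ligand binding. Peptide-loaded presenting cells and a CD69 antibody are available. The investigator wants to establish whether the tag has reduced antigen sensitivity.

The decisive choice is when to end the stimulation, and about 4 hours is the place to begin. The conventional overnight culture favours a false reassurance. CD69 on the untagged line approaches its maximum, leaving a partly impaired receptor many hours to make up the deficit. A loss of roughly an order of magnitude can thus go unseen at a dose that would have exposed it earlier.

Prepare triplicate cocultures across a peptide dilution series, with vehicle and receptor-negative controls, and end them together. Record CD69 fluorescence and the positive fraction among live reporter cells. For a response level that both lines attain, calculate:

Fold loss of sensitivity = dose required with the tag ÷ dose required without it.

Stimulate parallel wells with immobilised anti-CD3 for an equal time, as an overnight control can disguise a generally slow line.

The 4-hour recommendation has a narrow experimental basis. Verify it by sampling at 2, 4, 6 and 20 hours and locating the untagged line's rising phase. Before declaring the tag harmless, examine an earlier point or measure CD3ζ phosphorylation.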